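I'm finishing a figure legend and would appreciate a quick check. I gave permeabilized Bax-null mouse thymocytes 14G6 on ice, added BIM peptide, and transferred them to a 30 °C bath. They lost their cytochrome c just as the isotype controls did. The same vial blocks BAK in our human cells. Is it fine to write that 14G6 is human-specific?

Repeat the experiment with 14G6 pre-incubated at 30 °C before you add BIM, starting with 0.1 mg/mL for 30 minutes. Mouse BAK binds this antibody more slowly than human BAK does, possibly because a loop must move aside. On ice it stays largely unbound, and BIM then triggers irreversible release before binding can catch up. Run both species at both temperatures, including warmed samples without BIM, with and without antibody, to reveal any effect of heat. Then write the legend with the conditions stated. Your present negative is inconclusive.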